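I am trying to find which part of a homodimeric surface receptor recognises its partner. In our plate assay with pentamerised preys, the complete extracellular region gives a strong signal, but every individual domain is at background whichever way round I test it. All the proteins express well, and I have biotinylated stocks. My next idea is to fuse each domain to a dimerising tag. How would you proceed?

Test every negative domain by surface plasmon resonance before making any fusions. An isolated domain can fail both ways round on plates yet show nearly intact affinity on a chip. Capture the fragments, whole ectodomain and tag-only reference in equal molar amounts. Inject freshly gel-filtered monomeric partner at 0.1 to 10 times the intact KD. Specific, saturable binding with a similar KD locates the main site, without proving dimerisation dispensable. How often this works is unknown. If nothing binds, check folding and oligomeric state, then build dimers and adjacent pairs.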